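When an inhibitor changes a measurement, how many things has it inhibited? Researchers delivering DNA nanostructures use drugs to block entry into cells, then measure what gets inside. Those drugs can also reduce attachment to the cell surface, for reasons unknown. Both losses lower the internal signal, so entry can appear more thoroughly blocked than it is.

Any number fed by two processes is open to this misreading, even in an embryo.

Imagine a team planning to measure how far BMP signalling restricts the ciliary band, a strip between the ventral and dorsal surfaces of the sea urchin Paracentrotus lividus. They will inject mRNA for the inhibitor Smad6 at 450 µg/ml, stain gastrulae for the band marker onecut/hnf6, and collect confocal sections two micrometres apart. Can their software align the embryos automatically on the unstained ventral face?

Band size, like internal signal, has two inputs. BMP limits it dorsally, and another signal, Nodal, limits it ventrally. The link with drug delivery is one of logic only: Smad6 probably affects both inputs because they use related relay proteins. When it does, the software loses its landmark, and the measured expansion overstates BMP's role.

That is what this team should expect. Above about 220 µg/ml, Smad6 suppresses Nodal's target genes, and onecut/hnf6 covers the embryo's whole outer layer. The purely dorsal expansion seen in BMP knockdowns belongs to doses below about 180. Before writing any code, they should inject doses on both sides of those limits and stain for the dorsal gene msx and, at the swimming blastula stage, the ventral gene chordin. They should build the analysis around a dose that erases the first and preserves the second.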